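A population geneticist would naturally assume that dropping very common variants makes an estimate of adaptation safer. Without recombination, however, beneficial mutations can drag mildly harmful ones to high frequency. The cutoff deletes the evidence of these passengers, and adaptation is overstated.

A fly biologist might likewise trust isolated mitochondria to reveal a mitochondrial damage mark. In flies lacking parkin, the mark sits on swollen, broken organelles that probably end up in discarded fractions, so mutants look almost normal.

One filter is numerical and the other physical, but each selects on something tied to the answer.

**Exercise**

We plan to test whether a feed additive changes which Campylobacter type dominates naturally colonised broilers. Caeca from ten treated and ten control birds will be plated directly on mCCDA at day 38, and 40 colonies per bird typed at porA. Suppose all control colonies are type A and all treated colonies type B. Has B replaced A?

**Solution**

Only growth that forms a separate colony gets typed, and that ability may vary by type. Picking is thus the cutoff, and the remaining growth the discarded fraction. Both groups could carry plenty of A and B, so the apparent replacement could be greatly exaggerated. The geneticist can restore excluded variants by recalculating, but here the material must be saved in advance.

Forty identical picks establish neither dominance nor a ceiling on other types, even on the plate. The only type picked can account for just a fifth of direct reads. Report only which type was detected among 40 colonies.

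To test replacement, freeze part of each mixed sample, plate another part, and harvest all the growth. Deep-sequence porA amplicons from both and subsample to equal depth. Use the sweeps to show what is culturable, and compare treatments on the direct reads.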